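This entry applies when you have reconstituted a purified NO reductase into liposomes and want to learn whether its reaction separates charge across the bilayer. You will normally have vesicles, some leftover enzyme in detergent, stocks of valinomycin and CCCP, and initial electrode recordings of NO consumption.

These recordings reflect turnover, slowed by any opposing gradient and by anything that inhibits the enzyme.

1. Assay each ionophore and their mixture against solvent in detergent, where gradients cannot form. Valinomycin can inhibit directly, concealing stimulation.
2. Uncouple fresh vesicles with only a protonophore that passed, such as 10 µM CCCP, because previously added valinomycin keeps inhibiting.
3. Divide uncoupled by coupled slopes at one NO concentration near 5–10 µM, because high NO can selectively depress uncoupled turnover. A ratio above 1 indicates an opposing gradient.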